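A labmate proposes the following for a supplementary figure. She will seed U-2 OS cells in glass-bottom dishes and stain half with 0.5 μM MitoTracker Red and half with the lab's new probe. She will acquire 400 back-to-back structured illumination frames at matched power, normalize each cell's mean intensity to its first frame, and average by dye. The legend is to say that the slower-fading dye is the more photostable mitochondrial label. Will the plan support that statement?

It will not as written, because a cell's mean includes dye outside mitochondria. MitoTracker Red becomes visible in the endoplasmic reticulum (ER) within tens of frames under these conditions, and the ER's share grows from there. It could appear to beat the new probe while fading just as quickly in mitochondria.

The acquisition can stay, but the analysis needs a mitochondrial mean for all 400 frames. She should try an automatic threshold on each image and review the masks for lost dim mitochondria or included ER. The figure should show that curve next to the whole-cell one, with frames to 20% loss and last-frame retention.

She should also report off-target signal, placed by line profiles against an ER marker, and, separately, the frames until mitochondrial full width at half maximum reaches 1.25 times its original value.

Since the new curve reflects leakage and swelling as well as bleaching, the legend should say "retains more usable mitochondrial signal." Wherever the curves disagree, she should award that description by the mitochondrial one.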